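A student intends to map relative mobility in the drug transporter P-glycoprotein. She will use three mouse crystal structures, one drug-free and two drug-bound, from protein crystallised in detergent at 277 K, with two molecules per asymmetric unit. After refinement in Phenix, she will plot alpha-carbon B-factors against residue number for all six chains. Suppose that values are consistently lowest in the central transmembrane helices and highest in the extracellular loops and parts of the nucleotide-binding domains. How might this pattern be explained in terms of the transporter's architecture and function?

If this map proved wrong despite six agreeing chains, the cause would be something they all share, most obviously crystallisation in cold detergent. A micelle lacks a bilayer's lateral pressure, and cooling favours fewer conformations. To create your pattern, however, those conditions would have to reverse the ranking of buried helices and exposed loops. That is unlikely, because the central helices are restrained mainly by each other, and a bilayer should support them at least as well. Detergent could more plausibly change the amplitudes or the separation of the nucleotide-binding domains.

The lattice is another shared influence, since contacts can quieten a loop and B-factors include static disorder and whole-molecule rocking. This could shift individual peaks, but the two molecules in the asymmetric unit have different packing environments, so their agreement argues against contacts dictating the overall profile. Normalise each chain before comparing, and interpret segments rather than single residues.

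The pattern most likely reflects the architecture. The central transmembrane helices pack into two bundles that form a relatively firm scaffold around the drug-binding cavity. The extracellular loops have few packing restraints, and their flexibility could accommodate opening of the outer gate for drug release. The nucleotide-binding domains sit at the ends of long helical extensions and, without ATP holding them together, can swing and adopt slightly different positions. That suits their cycle of closing and separating, which reorients the bundles for alternating access. Low helical B-factors indicate order within this captured state and remain compatible with large concerted movements during transport.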